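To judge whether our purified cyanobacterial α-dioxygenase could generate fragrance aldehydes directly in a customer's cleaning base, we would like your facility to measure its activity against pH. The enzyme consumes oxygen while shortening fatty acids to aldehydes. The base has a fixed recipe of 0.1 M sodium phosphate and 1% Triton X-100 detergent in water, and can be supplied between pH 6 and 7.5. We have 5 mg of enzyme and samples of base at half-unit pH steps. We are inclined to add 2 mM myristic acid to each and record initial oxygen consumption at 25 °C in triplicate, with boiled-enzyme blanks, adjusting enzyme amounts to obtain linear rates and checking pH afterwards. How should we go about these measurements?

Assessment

The question is how well the enzyme works in this particular base, so I want to know whether anything would make the rates misrepresent that. Is the detergent merely a bystander? At 1%, Triton X-100 is about 16 mM, far above its critical micelle concentration, so most of the myristic acid will sit in micelles. That shifts its apparent pKa upwards, and its ionisation and availability may change between pH 6 and 7.5. The curve could therefore reflect substrate presentation as well as catalysis. But the customer's recipe is fixed, and the same effects will operate in use, so they belong in the measurement.

Will the pH hold? Phosphate at 0.1 M has a buffer capacity of roughly 25 mM per pH unit or more across this range. Even complete ionisation of 2 mM acid would shift it by less than about a tenth of a unit, and the final pH check covers that.

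Does all the oxygen consumption represent the intended reaction? Triton can oxidise slowly, but myristic acid is saturated and resists autoxidation, and boiled-enzyme blanks will capture background consumption and electrode drift. The immediate product, a 2-hydroperoxy acid, decarboxylates spontaneously to the aldehyde. If a tenth went to other products, I would overestimate aldehyde formation by about that much, which would hardly alter a feasibility judgement.

Could oxygen run short? Air-saturated solution holds about 0.25 mM at 25 °C, much less than the fatty acid, but initial rates need only a small part of that. Adjusting the enzyme to give linear traces deals with both depletion and early inactivation. Four pH values in triplicate with matching blanks make 24 runs, so even 50 micrograms per run would use only 1.2 mg.

I am confident the measurements suit the decision. I would go ahead as proposed, recording triplicate initial rates in the supplied bases with boiled-enzyme blanks and checking the pH afterwards.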